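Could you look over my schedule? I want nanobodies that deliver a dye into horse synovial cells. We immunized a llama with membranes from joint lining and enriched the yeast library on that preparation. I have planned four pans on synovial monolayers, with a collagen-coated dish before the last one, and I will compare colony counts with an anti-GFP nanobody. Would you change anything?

Yes, replace the collagen dish with matrix laid down by your synovial cells, and use it before all four pans. Joint membranes can carry many matrix antigens besides collagen, and their binders may dominate your pool while easily outperforming anti-GFP.

Decellularize spare cultures without enzymes and confirm that matrix survives. Rock the yeast on it for two hours at 4°C, then move unbound yeast onto living monolayers. Track the fraction of applied yeast retained by each surface until cells clearly win. I am extrapolating from one library, so check individual clones that way too.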